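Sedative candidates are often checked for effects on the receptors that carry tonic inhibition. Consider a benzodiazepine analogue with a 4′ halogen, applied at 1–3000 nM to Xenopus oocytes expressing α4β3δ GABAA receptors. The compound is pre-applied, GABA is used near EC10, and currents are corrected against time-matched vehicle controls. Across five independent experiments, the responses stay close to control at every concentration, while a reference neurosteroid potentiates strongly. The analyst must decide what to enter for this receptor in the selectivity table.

Enter "no detectable modulation at α4β3δ, 1–3000 nM, with GABA near EC10," and give the confidence intervals. The recordings already in hand support that statement.

A flat curve needs more work when the receptor has a classical benzodiazepine site, as α1β2γ2 does. There, a compound may potentiate through that site while inhibiting elsewhere, leaving almost no net change. A 4′ halogen on the pendant phenyl ring raises this suspicion. The test is to repeat the full curve in 3 µM flumazenil and look for currents below the GABA-plus-flumazenil baseline.

The classical site, however, lies between a suitable α subunit and a γ subunit. These oocytes express α4, β3 and δ, so the site is absent. There is no classical-site potentiation to conceal an inhibitory action, and nothing of that kind for flumazenil to remove. The halogen does not alter this reasoning.

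Use the ordinary ratio, I(GABA + compound) / I(GABA), with its vehicle correction. The neurosteroid response shows that the preparation can be modulated. Confine the conclusion to the subtype and concentrations tested.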